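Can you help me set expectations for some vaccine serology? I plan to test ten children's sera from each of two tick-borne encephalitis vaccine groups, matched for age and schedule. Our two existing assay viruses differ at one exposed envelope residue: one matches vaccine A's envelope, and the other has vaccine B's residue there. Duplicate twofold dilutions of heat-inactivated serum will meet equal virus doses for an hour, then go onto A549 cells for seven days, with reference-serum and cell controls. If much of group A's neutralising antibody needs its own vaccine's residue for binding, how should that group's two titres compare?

During its hour in diluted serum, a matched virion is bound both by antibodies that need vaccine A's residue and by those recognising shared sites. A virion carrying B's residue escapes much of the first set, so it needs more concentrated serum to be neutralised. Both lose a little infectivity while waiting, but one would have to decay considerably faster to shift the endpoint much, and nothing here suggests that.

The substitution could also alter envelope shape or flexibility, changing access to distant sites. An exposed residue is usually accommodated locally, though, and to cancel the expected difference it would have to make the mismatched virus roughly twofold or more sensitive to the remaining antibodies. That is unlikely, and a general change should also appear with group B and the reference serum. The titres alone won't prove direct contact with that residue, but your prediction doesn't require it.

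Once on A549 cells, surviving virus replicates for seven days, during which growth differences could affect the damage seen. However, the decisive encounter with antibody has already happened, and a week gives even somewhat slower virus time to reveal itself.

Group A should therefore have higher titres against the A-matched virus. As a rough guide, if half the activity needs that residue, expect a twofold difference, and if three quarters does, expect fourfold. Shared-site antibodies should preserve some neutralisation of the other virus. With ten children, a fourfold paired shift should be clear, while a twofold shift will probably include some ties. Group B should show little difference or the reverse preference.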